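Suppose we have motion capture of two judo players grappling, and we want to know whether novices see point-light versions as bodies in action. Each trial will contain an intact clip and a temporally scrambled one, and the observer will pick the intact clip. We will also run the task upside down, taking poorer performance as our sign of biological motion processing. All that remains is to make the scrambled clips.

You might slide whole arms and legs against each other in time, since that sounds configural. Expect about equal thresholds in both orientations if you do. The likely reason is that a figure with intact limbs still looks human, so inversion harms both alternatives alike.

Instead, break the timing inside each limb. In every figure, omit the head and keep three random limbs of three joints each. Choose the scrambled segment independently of the target, with duration S around 1.5 seconds. Draw three offsets between −kS/2 and +kS/2, where k is scrambling strength. Deal those same offsets to each limb's joints in a fresh random order, and show each joint at time t plus its offset. Display half the trajectories at once, reassigning dots asynchronously after about 120 milliseconds.

Staircase k separately for each orientation, inverting both alternatives together. The 75 percent correct threshold should roughly double with inversion. Support for this contrast is limited to two-person fighting with short-lived dots, so pilot both schemes for other displays.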